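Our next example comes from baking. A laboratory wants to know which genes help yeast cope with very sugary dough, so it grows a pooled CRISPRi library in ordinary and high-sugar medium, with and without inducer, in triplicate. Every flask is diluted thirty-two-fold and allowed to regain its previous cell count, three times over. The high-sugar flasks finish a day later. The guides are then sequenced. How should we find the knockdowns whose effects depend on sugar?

Begin by counting divisions. A thirty-two-fold recovery takes five doublings, and three rounds make fifteen. That holds for every flask, including those that finished late.

Why did I check? Suppose one medium had allowed fifteen generations and the other only six. Strongly depleted guides can level off, so dividing their log2 fold changes by generations could make them seem more harmful in the shorter screen. We would plot one screen against the other and, if the trend bent, align the strains' estimated doublings with cyclic LOESS before testing.

Here the passaging has already matched the generations, so we take the ordinary route. Give DESeq2 the unaltered counts, code induction as yes or no, and fit ~ medium * induction. Ask which interactions exceed a chosen effect size, say one log2 unit, at an adjusted P below 0.05. Forcing these screens onto a common curve could remove a real, widespread effect of sugar. As always, guides that vanish in both media tell us nothing about the difference, and the interesting strains deserve their own growth curves.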